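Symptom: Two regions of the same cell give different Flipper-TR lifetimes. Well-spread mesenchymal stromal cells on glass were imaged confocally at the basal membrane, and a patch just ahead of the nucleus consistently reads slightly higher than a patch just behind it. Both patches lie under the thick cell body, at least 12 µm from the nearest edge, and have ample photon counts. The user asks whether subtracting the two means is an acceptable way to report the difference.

Explanation: Each pixel in a confocal lifetime image pools photons from all the labelled membrane within the optical section. Under a thick cell body, the basal section excludes the upper surface. At the outline it includes free membrane too, which on glass reads about 0.25 ns higher than adhered membrane. This probably produces the high-lifetime rim seen in the outer 1–2 µm, whether or not an edge protrudes. Subtraction misleads when one region contains that rim and the other does not, and thin lamellipodia may extend the mixing further inward.

Here both patches are at least 12 µm inside, beneath the cell body. Neither contains the rim or a thin lamellipodium, so the ordinary comparison is valid.

Action: For each cell, calculate Δτ = mean lifetime ahead of the nucleus − mean lifetime behind it. Report the average Δτ with its confidence interval, taking one value per cell. No edge correction is needed. Read the result as usual: in cells, the longer lifetime generally indicates higher local tension.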